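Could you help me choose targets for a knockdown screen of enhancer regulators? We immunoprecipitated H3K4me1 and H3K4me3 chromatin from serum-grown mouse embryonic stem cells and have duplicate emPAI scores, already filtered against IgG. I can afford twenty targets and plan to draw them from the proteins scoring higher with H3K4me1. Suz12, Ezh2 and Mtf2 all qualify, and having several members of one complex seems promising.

The natural move is to screen everything favoring H3K4me1, but that would probably spend three slots on promoter repressors. Pulldowns reflect marks across all the chromatin a protein covers. PRC2 spreads around weakly active promoters where both marks are similarly low, giving near ties that tip falsely toward enhancers. Its subunits agree because they share that chromatin.

Flag all PRC1 and PRC2 subunits by identity, and withhold them unless ChIP-seq across their full domains supports enhancer binding. Calculate H3K4me3/H3K4me1 for the rest, set near ties aside, and choose targets clearly below 1.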